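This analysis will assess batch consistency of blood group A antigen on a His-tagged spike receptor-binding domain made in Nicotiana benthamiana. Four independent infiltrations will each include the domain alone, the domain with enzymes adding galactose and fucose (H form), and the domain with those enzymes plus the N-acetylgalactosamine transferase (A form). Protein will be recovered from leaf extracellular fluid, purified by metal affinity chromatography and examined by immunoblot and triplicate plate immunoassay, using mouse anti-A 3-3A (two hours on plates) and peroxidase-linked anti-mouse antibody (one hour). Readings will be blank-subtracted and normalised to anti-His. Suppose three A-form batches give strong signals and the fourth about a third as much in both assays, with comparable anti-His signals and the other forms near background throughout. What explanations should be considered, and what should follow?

A antigen forms only when galactose, fucose and N-acetylgalactosamine are added in sequence within a cell that also makes the carrier. Anti-His reports the amount of carrier, so the normalised signal reflects A epitope per unit of protein.

Binding of 3-3A to the protein or to the H precursor could in principle mimic A, but it would also make the domain-alone or H-form samples positive. Both are near background in every batch, so the signal can be read as A antigen.

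The fourth batch will therefore be scored as A-positive but less completely modified. Agreement between blot and plate makes a transfer or coating fault unlikely, and comparable anti-His signals exclude a shortage of carrier. The likeliest cause is weaker delivery or expression of one of the enzymes, through the condition of an Agrobacterium culture, the mixing ratio, or plant age and health. Greater trimming by extracellular glycosidases is also possible.

All four batches will be titrated together to size the shortfall, since a third of the signal need not mean a third of the epitope. They will also be probed for H and terminal galactose. Excess H in the weak batch would implicate the final step, excess terminal galactose would implicate fucosylation, and little of either would point to galactosylation. That batch will be kept out of any pool, and the infiltration repeated with fresh, density-matched cultures.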